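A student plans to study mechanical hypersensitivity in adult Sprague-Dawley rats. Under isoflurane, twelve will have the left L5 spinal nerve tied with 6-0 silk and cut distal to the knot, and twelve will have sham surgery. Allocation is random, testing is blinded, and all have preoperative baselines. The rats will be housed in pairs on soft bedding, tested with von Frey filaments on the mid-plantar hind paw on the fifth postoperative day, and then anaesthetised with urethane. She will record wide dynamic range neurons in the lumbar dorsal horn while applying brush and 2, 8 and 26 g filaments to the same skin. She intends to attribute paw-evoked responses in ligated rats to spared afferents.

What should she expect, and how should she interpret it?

By the fifth day, ligated rats will probably withdraw the left paw at lower forces than at baseline or after sham surgery. The neuronal result is less certain. Mid-plantar skin is supplied mainly through L4 and L5, so the operation removes part of its input while potentially amplifying what remains. Neurons with substantial L4 input may fire more to brush and the 2 and 8 g filaments, with a smaller relative difference at 26 g if firing nears its ceiling. Those formerly driven mostly through L5 may respond weakly or fire only spontaneously. An unchanged average response would therefore be compatible with clear behavioural hypersensitivity.

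The attribution would fail if injured fibres could still carry signals from the paw. An incomplete ligature might permit that, but this nerve is also cut, and five days is far too short for axons to regrow to the foot. Injured L5 neurons remain connected to the cord and can discharge spontaneously, yet they have no route by which to detect a filament. Surgical inflammation and urethane could alter responsiveness, but the shams share the exposure and anaesthetic, and neither restores that route.

The remaining risk lies in reading too much into the responses. Neurons found by touching the paw are necessarily those that retained input, so ligated and sham samples may represent somewhat different populations. Larger responses could also reflect sensitised L4 fibres, spinal disinhibition or central amplification maintained by L5 discharge, which these recordings cannot separate.

She should proceed as designed and attribute paw-evoked responses to spared afferents, predominantly those of L4. That conclusion identifies the fibres carrying the stimulus to the cord, while leaving open where the hypersensitivity is generated.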